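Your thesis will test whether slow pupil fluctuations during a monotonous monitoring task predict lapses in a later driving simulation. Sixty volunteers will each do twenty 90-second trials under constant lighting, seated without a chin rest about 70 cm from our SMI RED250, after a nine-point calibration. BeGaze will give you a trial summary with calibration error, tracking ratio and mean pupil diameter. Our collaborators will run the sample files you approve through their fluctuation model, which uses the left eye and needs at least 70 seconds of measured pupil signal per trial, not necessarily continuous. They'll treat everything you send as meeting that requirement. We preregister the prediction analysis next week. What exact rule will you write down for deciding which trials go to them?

Seventy seconds out of ninety is 77.8%, so the tempting rule is to accept any trial whose tracking ratio reaches that figure. Before writing it down, we need to know whether that ratio counts what your collaborators need.

Tracking ratio describes how often the system obtained a gaze position. A binocular remote tracker can keep reporting gaze when it has only one eye, which is helpful for following attention but can hide loss of the left pupil. Without a chin rest, a bored volunteer may turn or lean enough for that to happen. A trial could therefore score well while holding much less than seventy seconds of left-eye signal, and nobody downstream would catch it.

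The other summary figures don't close the gap. A plausible mean diameter can come from a few seconds of data. Calibration error concerns where someone is looking, so excluding on it could discard good pupil recordings. Blinks need no separate limit, because the signal needn't be continuous, and constant lighting removes most concern about changing illumination.

That leaves counting from the sample files, which takes only a short script. Interpolation would make missing stretches look measured, and averaging or copying between eyes could put right-eye values in the left column. The count must therefore come from separate, unfilled eye channels.

I would preregister this wording: “A trial is sent if and only if its unprocessed left-eye record contains at least 70 seconds of valid pupil samples within the 90-second window. A valid sample has a finite diameter greater than zero and lies outside a marked left-eye blink. Duration is the valid count divided by the recorded sampling rate, requiring 17,500 samples at 250 Hz, which need not be consecutive.” Before registering, make one pilot recording with the left eye briefly covered by something opaque to infrared, and confirm that the exported left pupil values go missing. I am confident this rule matches their requirement, though I can't say how often the tracking ratio would have misled you.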